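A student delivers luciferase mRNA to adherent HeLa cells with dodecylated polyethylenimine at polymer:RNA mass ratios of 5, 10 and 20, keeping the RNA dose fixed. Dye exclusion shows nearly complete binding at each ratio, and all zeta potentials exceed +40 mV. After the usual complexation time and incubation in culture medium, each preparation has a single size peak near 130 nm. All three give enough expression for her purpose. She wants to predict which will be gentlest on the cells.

Toxicity comes from particles reaching cells and from free polymer. Particles settle at v = Δρgd²/(18η), where Δρ is excess density, g is gravitational acceleration, d is diameter and η is viscosity. A low ratio that forms micron-sized aggregates can therefore overdose a monolayer despite good binding and high charge.

Here, every ratio stays near 130 nm in medium, so settling is slow throughout. That leaves free polymer, which equals total minus bound polymer and rises with the ratio once binding saturates. She should expect ratio 5 to be gentlest and confirm it with a routine viability assay.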